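To list the species of the diatom Pseudo-nitzschia in seawater, ecologists amplify DNA with primers meant for that genus and count the product sizes. In Arctic water, a diatom from another genus also amplifies, at a believable size, and enters the list as an extra species. Any identifier is exclusive only among the alternatives against which it was tried.

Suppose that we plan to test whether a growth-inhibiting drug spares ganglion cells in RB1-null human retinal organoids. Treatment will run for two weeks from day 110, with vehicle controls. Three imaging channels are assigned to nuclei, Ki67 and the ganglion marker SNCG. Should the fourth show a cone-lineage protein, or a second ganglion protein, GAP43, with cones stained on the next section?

The mutant organoid is unfamiliar water for SNCG, and whatever else carries the marker will be added to the neuron count. The foreign diatom's equivalent is the proliferating cone precursor, which stains for SNCG and can make ganglion cells seem plentiful and dividing when single-cell profiles show them depleted. A drug that removed only these precursors would lower the count, and might be rejected as harmful to neurons.

Choose the cone marker. The precursors can also transcribe GAP43, so agreement between the two ganglion markers would settle little. A stray diatom product can be recognized from a reference list, but these cells must be identified one by one, which the next section cannot do. Use RXRγ unless it labels control ganglion cells, in which case try CRX or OTX2 and confirm that it marks the tumor. Trace each SNCG signal to its own nucleus through a z-stack. Then compare SNCG-positive, cone-negative cells per organoid between treatments, since tumor shrinkage alone would raise their percentage.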